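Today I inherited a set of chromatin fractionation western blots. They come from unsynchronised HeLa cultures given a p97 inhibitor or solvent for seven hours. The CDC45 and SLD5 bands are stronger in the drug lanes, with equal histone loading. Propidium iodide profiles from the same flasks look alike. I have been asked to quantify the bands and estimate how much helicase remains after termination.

A band pools every bound helicase, whether its fork finished or stalled. Do the profiles exclude stalling? They don't, because p97 inhibition seems to stop cells all around the cycle, leaving each phase as full as before. I need to measure movement.

I'll repeat the treatment with companion flasks, giving them 10 µM EdU for 30 minutes beforehand. One provides time zero. The rest get washed, dosed and harvested at 3.5 hours, seven hours and whenever my pilot shows solvent controls finishing S phase.

After staining for EdU, DNA and phospho-histone H3, I'll take undivided labelled cells and compute (mean DNA − G1 peak)/(G2 peak − G1 peak). Controls must move from around 0.5 towards 1, and the question is whether treated cells follow. I'll also count labelled arrivals at 4N and G1, compare mitotic fractions and pulse separate flasks at the end to assess synthesis.

If the treated cohort trails, I can report more bound helicase, but I cannot assign it to termination. I would then blot LRR1-depleted cells, after checking that their EdU incorporation is normal.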